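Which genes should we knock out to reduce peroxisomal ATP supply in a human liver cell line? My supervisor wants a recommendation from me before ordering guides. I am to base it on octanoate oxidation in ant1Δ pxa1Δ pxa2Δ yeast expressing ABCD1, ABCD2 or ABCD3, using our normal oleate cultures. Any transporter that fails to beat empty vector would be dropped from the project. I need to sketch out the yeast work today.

As written, this screen would discard two candidates for the wrong reason. After oleate growth, ABCD1 lifts oxidation strongly while ABCD2 and ABCD3 show no significant lift. After ethanol growth, all three are detectable. The oleate result would look convincing, and we could spend months on an ABCD1 knockout while overlooking two proteins that might compensate for it.

So I will grow the three expression strains and the vector control overnight at 28°C with 2% ethanol as the carbon source, leaving out oleate and Tween 80. I will assay equal amounts of washed cells, total the labelled CO₂ and acid-soluble products, and subtract the ethanol-grown vector value.

An increase makes a gene a candidate. Since oxidation also draws on CoA, I will reserve the term "ATP transporter" until we have seen higher peroxisomal ATP than in vector cells.

I will tell my supervisor to budget for all three genes, then order guides for each one that gives a gain on ethanol and is expressed in our liver line.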